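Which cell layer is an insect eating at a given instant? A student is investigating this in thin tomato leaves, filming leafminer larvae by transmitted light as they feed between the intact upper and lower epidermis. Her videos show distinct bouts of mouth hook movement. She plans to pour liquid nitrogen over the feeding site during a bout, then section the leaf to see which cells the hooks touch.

A section reports the true feeding position if the mouthparts stay put between the last video frame and freezing. Two things could shift them: the animal's own movement and the force of the liquid. Rapid cooling limits the first. The second depends on whether the stream can reach the body.

For an aphid standing exposed on a leaf, it can. A direct pour tends to wash the aphid off and drag its stylets out, which is why one suspends it below the blade and pours on the other face.

These larvae, however, lie between two intact epidermal layers. Whichever face receives the nitrogen, the liquid runs over plant tissue without striking the animal. Turning the leaf would add no protection, so cooling speed is the remaining concern, and that favours the shortest path to the larva.

The student should proceed as planned. She should keep filming, pour directly onto the mine during a bout, and keep the tissue frozen for processing. She can then compare each section with the final video frame to confirm the position of the head.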